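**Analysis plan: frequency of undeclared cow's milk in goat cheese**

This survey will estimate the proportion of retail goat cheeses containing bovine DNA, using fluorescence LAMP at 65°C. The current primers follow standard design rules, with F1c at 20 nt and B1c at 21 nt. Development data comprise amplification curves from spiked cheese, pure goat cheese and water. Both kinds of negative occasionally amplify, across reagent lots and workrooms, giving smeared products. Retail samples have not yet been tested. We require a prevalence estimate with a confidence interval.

The customary first move would be to shorten the reading window and correct for the remaining false positives. That could miss trace adulteration and leave a low prevalence dominated by an uncertain correction. We will first try to reduce the background through shorter inner-primer stems, which often improve cleanliness or speed.

F1c and B1c will both be trimmed at their 5′ ends to approximately 17, 15-16, 14 and 12 nt, targeting stem-only Tm values of 57, 52, 47 and 40°C. All other segments and primers will remain fixed. After dimer checks, all four pairs will undergo 90-minute runs with replicate positives and no-template controls. Each will be graded by its worst control, and the fastest in the cleanest grade will be adopted. If none is clean, we will change target site.

Because support for these ranges is limited and the effect on detection limit is unknown, validation will include about 20 negatives and a dilution series in cheese extract. We will then fix the cutoff, test the retail samples, and report the positive proportion with a 95% Wilson interval and the measured detection limit.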